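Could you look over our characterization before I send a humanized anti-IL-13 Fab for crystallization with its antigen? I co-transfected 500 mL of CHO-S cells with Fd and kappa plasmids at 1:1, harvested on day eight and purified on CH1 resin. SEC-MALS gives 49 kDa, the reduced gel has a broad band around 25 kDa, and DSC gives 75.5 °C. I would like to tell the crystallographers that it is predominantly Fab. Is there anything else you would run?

Get a non-reduced intact LC-MS spectrum before you ship it. Work out the expected masses for Fd–kappa, Fd–Fd and kappa–kappa from your constructs, taking off 2 Da for each disulfide and including modifications such as pyroglutamate. Ask the facility to look for all three and to leave out the reducing agent, since seeing both free chains would not exclude a mixture.

My concern is Fd–Fd. BiP ordinarily keeps a heavy chain in the ER until a light chain arrives, but some humanized heavy chains leave as homodimers despite co-transfection. That species sticks to your resin, weighs about 50 kDa, reduces to 25 kDa and melts where Fab does. Nothing you have measured shows which one predominates, and the dimer is unlikely to bind IL-13.

I would then proceed in this order.

First, set up a small transfection without the kappa plasmid and take it through the same purification. Clean dimer at many tens of milligrams per liter would point to susceptibility, though that guide comes from full-length chains. Keep the protein as a reference. Its yield will not tell you what is in your current tube.

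Second, quantify the actual batch. Separate the reduced chains, for example by reversed-phase HPLC, and calibrate their responses to get the molar Fd:kappa ratio, R. Provided the spectrum shows just Fab and Fd dimer, the dimer's share is (R−1)/(R+1). A positive ELISA cannot replace this measurement.

Third, if you find dimer, express again with kappa plasmid in fivefold excess, which is a starting point rather than a guarantee. Kappa affinity resin ought to rescue the existing material, but that is untested, so try an aliquot. If sequence changes are acceptable, interface mutations in heavy-chain CDR2 or CDR3 can cut dimer severalfold or more.

Finally, recheck intact mass and IL-13 binding after whichever fix you use. Meanwhile, tell your collaborators that the sample could be Fab, Fd homodimer or both.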